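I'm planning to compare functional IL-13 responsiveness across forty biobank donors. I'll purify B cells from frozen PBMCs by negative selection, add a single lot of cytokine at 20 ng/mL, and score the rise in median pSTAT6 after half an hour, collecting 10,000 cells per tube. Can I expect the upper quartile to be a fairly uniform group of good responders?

People will ask whether purification activates your cells, but negative selection avoids coating them with antibody, so I'd leave that aside.

Look instead at the distance between what you score and what you claim. When several steps separate the two, the first can be in good order while the last never happens. Long-stored algae, for instance, can pass a quick fluorescence test of photosynthetic potential while showing no measurable electron transport in the light.

Your pSTAT6 score is also a statement of potential, so the upper quartile may mix real responders with donors whose target genes hardly move. Human B cells express a truncated IL-13Rα1 in amounts that differ from person to person. It still gets STAT6 phosphorylated, but it works against the normal receptor's later effects. The donor evidence is too thin to say how many you'd misplace.

Set up paired wells for each donor, one with IL-13 and one without, and stain both for viability, CD19 and CD23 about 24 hours later. Don't substitute a day-zero baseline, since CD23 starts out variable and drops in culture. Keep your half-hour stain as a companion measurement, and draw the quartiles from the treated minus untreated percentage of CD23-positive live B cells.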